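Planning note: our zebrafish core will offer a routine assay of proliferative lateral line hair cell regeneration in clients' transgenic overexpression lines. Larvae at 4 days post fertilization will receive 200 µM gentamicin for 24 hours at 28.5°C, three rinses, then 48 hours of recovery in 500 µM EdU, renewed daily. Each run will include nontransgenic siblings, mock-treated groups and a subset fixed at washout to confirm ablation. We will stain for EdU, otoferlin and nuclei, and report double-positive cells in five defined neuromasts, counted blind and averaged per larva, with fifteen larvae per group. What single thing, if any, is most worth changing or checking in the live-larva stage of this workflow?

A double-positive cell is a hair cell whose precursor replicated its DNA while EdU was available. I need to consider what else could raise or lower that count besides a change in regenerative capacity.

Neuromasts are still growing at this age, so normal development will contribute labeled hair cells, but the mock groups measure that. A transgene that protects against gentamicin would reduce the stimulus and mimic poor regeneration, which the washout subset should reveal. General toxicity from gentamicin or prolonged EdU could depress counts, but siblings share the exposure, and overt sickness would be apparent. Three rinses and daily renewal make lingering drug in the bath a minor concern.

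That leaves hair cells that arise by division but carry no label. At 200 µM, gentamicin kills many hair cells within the first few hours, although some die later. Support cells respond to the loss without waiting for washout, and after acute aminoglycoside injury much of their proliferation falls within the first day. Here, EdU arrives only at 24 hours. A precursor that finishes its last S phase before then can produce two otoferlin-positive, EdU-negative daughters, which the assay will miss.

Would the controls catch this? Precursors that have not yet differentiated are otoferlin-negative, so the washout sample could look cleanly ablated. Siblings correct for the missed fraction only if both genotypes respond on the same schedule, and timing is something an overexpressed gene may well change. A line that regenerates earlier could yield fewer double-positive cells and be reported as impaired. I can't put a number on the loss, and later divisions will still give signal, but that would only make the misleading result look credible.

The risk I would act on is this unlabeled first day. I would add EdU at the start of gentamicin treatment and maintain it through recovery, with the same labeling window in the mock groups.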